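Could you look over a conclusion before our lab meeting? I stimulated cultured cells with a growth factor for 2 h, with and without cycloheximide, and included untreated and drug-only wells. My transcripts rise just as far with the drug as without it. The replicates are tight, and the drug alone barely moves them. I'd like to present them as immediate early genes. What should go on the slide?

For now, write "cycloheximide-resistant at 2 h, class unresolved." A transcript can be missing half its induction at 1 h and look normal an hour later, probably because the drug activates stress kinases and stops feedback repressors from being made. Neither good replication nor a quiet drug-only well excludes that. The evidence for this is narrow, so test it in your cells.

1. Find when each transcript starts rising, using growth factor alone for 0.5, 1, 2 and 4 h.
2. At that point and a later one, collect untreated (U), stimulated (S), drug-only (C) and combined (B) wells. Try 20 μM cycloheximide, given 10 minutes ahead, with equal exposure in C.
3. Where induction is significant, compute 1 − (B − U)/(S − U) on unlogged values. Flag calls that differ using 1 − (B − C)/(S − U).
4. Reserve "immediate early" for inhibition that stays under 20% from the first rise. By convention, an early 20–80% is probable second phase, and over 80% with no drug-only effect is clear second phase.

Then show all four curves, so your audience can see any lag and recovery.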